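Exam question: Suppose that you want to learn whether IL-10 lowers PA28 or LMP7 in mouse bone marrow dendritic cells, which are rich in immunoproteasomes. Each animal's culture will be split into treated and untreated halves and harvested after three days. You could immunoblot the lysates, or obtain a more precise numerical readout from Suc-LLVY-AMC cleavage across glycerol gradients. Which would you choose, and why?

Model answer: Variation between mice is the obvious concern, but each animal supplies its own control.

The deeper issue is that one option infers a machine's parts from its output. That inference fails when the output depends mainly on other parts, or when a missing part is exchanged for a working alternative, however precise the measurement.

Dendritic cells have 19S caps as another means of activating cores, and standard β5 as an alternative to LMP7. In macrophages, PA28 loss can barely alter gradient activity, plausibly because of those caps, while LMP7 loss is variously reported to reduce, preserve or increase cleavage. The disagreement is unexplained. I would therefore suspect that a steady dendritic cell peak could falsely suggest that IL-10 affects neither protein.

I would choose immunoblots, probing every sample for both PA28β and LMP7 at equal protein loading, because cleavage is an unreliable witness to either loss. Since laboratories differ and this is another cell type, I would test the suspicion with wild-type, PA28-deficient and LMP7-deficient dendritic cells, prepared identically and in replicate. These should show whether activity moves, and in which direction. Any activity threshold would come from their separation and scatter, while depletion itself would be judged from the bands.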